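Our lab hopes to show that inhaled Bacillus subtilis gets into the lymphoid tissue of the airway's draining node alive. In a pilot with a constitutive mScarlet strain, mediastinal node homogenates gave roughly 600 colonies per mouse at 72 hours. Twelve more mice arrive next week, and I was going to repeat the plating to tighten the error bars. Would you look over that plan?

Count bacteria by anatomical compartment across entire stained sections from six of those mice, and plate nodes from the other six. More plating alone cannot settle entry, because 600 colonies could come almost entirely from the capsule and the lymphatics clinging to it.

Keep those structures on the imaging samples. Use 4% paraformaldehyde, then 30% sucrose, for 24 hours apiece at 4°C, and cut frozen 10 µm longitudinal sections at spaced depths. Sampling a tenth of the tissue should show around 60 bacteria, though clustering makes this variable.

After B220, CD3 and DAPI staining, tile at about 40× out past the node's edge. Place each intact bacterium in one of four categories: attached tissue, capsule or subcapsular sinus, B-cell zone or T-cell zone. Give the totals and the proportion in lymphoid zones for every mouse. Add controls dosed with nonfluorescent Bacillus, and check reporter retention on nonselective plates.

Bacteria within those zones, backed by positive cultures, support live delivery at 72 hours. If you find them only peripherally, report drainage without demonstrated entry.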